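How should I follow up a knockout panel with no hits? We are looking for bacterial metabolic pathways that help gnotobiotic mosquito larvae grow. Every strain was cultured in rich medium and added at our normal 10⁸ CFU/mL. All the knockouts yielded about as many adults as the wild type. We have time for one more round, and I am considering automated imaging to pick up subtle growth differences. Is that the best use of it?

Spend that round on dose. At 10⁸ CFU/mL, the inoculum itself probably nourishes the larvae enough to make useful pathways look unnecessary. A camera would measure the same compensated larvae more precisely.

First check that the wild type reliably yields adults from about 10³ CFU/mL, titrating upwards if necessary. Then test every knockout beside its isogenic parent at that dose and at 10⁸. Wash cells, plate to verify doses, match food and include uninoculated wells. House sterile first instars singly, and record emergence, stalling and death daily for 14 days, aiming for five independent replicates.

Plate water samples over time and homogenised fourth instars, because a knockout that grows or colonises poorly could reduce yield for that reason alone.

Use a binomial mixed model, `adult ~ strain * dose + (1 | replicate)`, with corrected knockout-versus-parent contrasts at each dose. Complement knockouts that give fewer adults despite normal counts. Recovery at the high dose indicates masking.

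Evidence for this effect is confined to fatty acid degradation in one host and diet, so your two doses will test whether it extends further.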